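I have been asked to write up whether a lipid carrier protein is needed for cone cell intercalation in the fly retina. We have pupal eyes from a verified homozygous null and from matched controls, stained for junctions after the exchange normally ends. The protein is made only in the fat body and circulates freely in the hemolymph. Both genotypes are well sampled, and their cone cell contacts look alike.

Could a whole-animal mutant hide anything here? It can with an adhesion protein, because junctions compete, and removing the protein everywhere may preserve their balance. I would then need mosaics, scored by which rearranging and surrounding cells were mutant. But this carrier arrives in the hemolymph, and no retinal cell makes it. A mutant cone cell would receive the same supply as its wild-type neighbor, so eye clones would create no difference between them. The comparison we have is the right one. I will report that intercalation is completed normally without the carrier.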